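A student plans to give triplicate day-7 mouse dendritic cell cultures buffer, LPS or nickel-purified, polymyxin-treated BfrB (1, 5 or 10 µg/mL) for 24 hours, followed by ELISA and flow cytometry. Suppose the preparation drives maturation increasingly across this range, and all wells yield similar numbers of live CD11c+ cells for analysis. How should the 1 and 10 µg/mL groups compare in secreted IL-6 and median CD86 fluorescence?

Let's follow a dendritic cell into its well. Pipetting on day 7 can nudge it toward maturation, but every group gets that nudge. Within minutes of meeting the preparation it begins signalling, and within hours it secretes IL-6, which accumulates in the medium. Surface CD86 climbs more slowly and should still be high when we harvest at 24 hours.

Could the top dose kill our cell along the way, cutting secretion short and leaving unrepresentative survivors to stain? To reverse the ranking, we would need substantial losses at 10 µg/mL. We recover similar numbers of live CD11c+ cells from every well, so that is unlikely.

Our cell might also meet endotoxin that escaped the polymyxin. That matters if we want to credit BfrB itself, but any contaminant rises with the protein dose, so it would push the comparison in the same direction.

We should therefore expect more secreted IL-6 and higher median CD86 fluorescence at 10 µg/mL than at 1 µg/mL, though not necessarily tenfold more. With comparable live cell numbers, the difference reflects stronger maturation in response to the preparation.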